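A physiologist measuring seizure thresholds in flies would naturally assume that a shock too weak to cause a seizure leaves the animal unchanged. Yet working upwards through the voltages can apparently suppress later seizures, possibly by depleting the packets of transmitter at nerve endings. Susceptible flies then look resistant. More generally, a subject with a history of treatment may no longer respond as a fresh one would.

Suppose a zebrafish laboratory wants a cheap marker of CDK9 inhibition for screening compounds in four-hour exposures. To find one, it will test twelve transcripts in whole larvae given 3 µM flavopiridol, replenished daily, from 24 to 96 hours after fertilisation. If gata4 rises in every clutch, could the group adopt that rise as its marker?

The marker would be chosen in long-treated animals and used in fresh ones, although responses can shrink or reverse with exposure. The first days in the drug correspond to the preliminary shocks, and the final RNA sample to the apparent threshold. Only the pattern is shared, and the fish add a twist of their own: gata4 falls before it rises. A screen for increases could discard the very compounds it seeks.

Replenishing flavopiridol does not guarantee that CDK9 stays inhibited. The phosphate mark it puts on RNA polymerase II, called phospho-Ser2, can be back to normal by 96 hours, while Cdk9 protein climbs. Nor is a low mark sufficient, since in human cancer cells given other CDK inhibitors a transcript can rebound within a day regardless. The group should measure transcripts and phospho-Ser2 after four hours and at harvest, against same-age controls, and choose a marker that changes early, while the mark is clearly reduced.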